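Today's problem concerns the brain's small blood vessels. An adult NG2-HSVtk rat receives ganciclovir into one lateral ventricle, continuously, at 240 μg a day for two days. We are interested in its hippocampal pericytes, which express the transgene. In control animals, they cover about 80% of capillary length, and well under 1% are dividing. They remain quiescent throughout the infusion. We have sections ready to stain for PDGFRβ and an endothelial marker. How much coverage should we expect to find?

Start with what the drug needs. It mainly kills cells that both express HSVtk and copy their DNA, so ordinarily a population that rarely divides loses very little.

When does that reasoning fail? It fails when deaths prompt survivors to divide while the drug is still arriving. NG2 glia replace their neighbors, which is probably why this very infusion can eliminate over 99% of them from the hippocampus in two days.

But we are asking about pericytes, and you were told that they stay quiescent. Nothing is drawing them into the vulnerable state, so the ordinary calculation stands. Take control coverage and multiply by one minus the fraction that divides during treatment. That fraction is close to zero, and our prediction is therefore still about 80%.

Then go to the microscope, because experience with this model is mixed across labs. Divide pericyte-covered capillary length by total capillary length, keep the hemispheres separate, and compare with vehicle controls and drug-treated wild types. Check for blood-brain barrier leakage as well. If coverage is unchanged, you can read that at face value.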